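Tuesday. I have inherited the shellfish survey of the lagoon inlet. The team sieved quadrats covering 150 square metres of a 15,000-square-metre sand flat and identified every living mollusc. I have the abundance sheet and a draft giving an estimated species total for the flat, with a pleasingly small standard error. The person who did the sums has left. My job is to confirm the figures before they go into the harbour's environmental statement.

I should first find out where that standard error came from. If it is close to √(0.69α), with α the logseries diversity parameter, it probably comes from Fisher's variance for a species count, which flattens out at α ln 2. Applied to the whole flat, that takes no notice of our having sieved just one hundredth of it. I would expect the honest standard error to be three to five times as big, even with a perfect model.

So I will start again from the sheet, taking s species and n animals, with a = 150 and A = 15,000.

Is a logseries reasonable? I want roughly two singletons for every doubleton, and an acceptable chi-squared fit. If so, I solve s = α ln(1 + n/α), put ω = aα/n, and get S = α ln(1 + A/ω).

Now comes the part that will change the draft. The unseen species number U = S − s. Writing x = a/(a + ω) and X = A/(A + ω), I need Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x). That adds parameter uncertainty to chance variation in what we missed. My limits are S ± 1.96√Var(S).

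To test my arithmetic, I will generate many artificial surveys. Each draws its richness from a binomial with S trials, rounded, and probability ln(1 + a/ω)/ln(1 + A/ω). Each detected species gets k ≥ 1 animals, with probability proportional to xᵏ/k. After refitting, the estimates should scatter by my standard error, with about 95% of intervals containing S. I won't compare against Chao1, since it only supplies a lower bound.

Finally, the statement must call the result conditional on the model. Shellfish beds are patchy, which this ignores, and lognormal abundances could make the total much too high. Field checks reach only to twice the sampled area, and we are going to a hundred times.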